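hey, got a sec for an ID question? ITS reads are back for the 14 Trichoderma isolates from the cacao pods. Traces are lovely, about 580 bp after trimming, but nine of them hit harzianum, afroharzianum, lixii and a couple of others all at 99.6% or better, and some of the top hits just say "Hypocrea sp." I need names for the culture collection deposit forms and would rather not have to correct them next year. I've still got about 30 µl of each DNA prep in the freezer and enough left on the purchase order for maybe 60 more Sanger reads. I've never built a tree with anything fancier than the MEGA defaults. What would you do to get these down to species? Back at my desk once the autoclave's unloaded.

I'd sequence tef1 and rpb2. Your nine belong to the Trichoderma harzianum complex, which ITS can't resolve however good the traces are. Hypocrea is just the old name for the sexual stage.

1. Do both genes in both directions for all 14, since ITS is unreliable for the other five too. That takes 56 reads and leaves four for repeats. Send tef1 first, as it is the more discriminating.

2. Use EF1-728F with TEF1LLErev for tef1, giving about 1.2 to 1.3 kb including the informative large intron, and fRPB2-5F with fRPB2-7cR for rpb2, giving about 1.1 kb. Start with 1 µl of DNA per 25 µl reaction, 35 cycles, annealing at 55 °C and a 90 second extension. Check for single bands before spending reads. If rpb2 misbehaves, try an annealing gradient and tenfold diluted template.

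3. Assemble the reads and compare them with ex-type strains, because many GenBank "harzianum" entries are misnamed. BLAST's type material filter helps, but also take accessions from Chaverri and colleagues' 2015 revision of the complex and recent species descriptions. Cai and Druzhinina's 2021 identification protocol asks for at least 99% identity for rpb2 and 97% for tef1, over their specified regions.

4. MEGA is fine for the trees. Align each gene with the references and an outgroup using MUSCLE, trim ragged ends, run the model finder, and build a maximum likelihood tree with 1,000 bootstraps. Choose partial deletion or all sites so you keep more of the intron.

5. Accept a name when the identities pass and both trees group the isolate with the same ex-type, ideally with at least 70% support.

If the genes disagree or nothing matches closely, deposit that isolate as "Trichoderma sp., Harzianum clade" (or whichever clade fits) with its sequences. Undescribed species are quite plausible from cacao, and that label won't turn out to be wrong next year.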